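A hasty reader takes a nonsignificant logrank test to mean that two diets give worms equal lifespans. At 25°C, however, diet mostly shifts early mortality, and this whole-life comparison lets later deaths wash the difference out.

Similarly, the kinase Akt binds only a sliver of the cell's supply of one protein complex. Isolate the entire supply, and a large change in that sliver disappears. Both measurements blend a responding minority with everything else.

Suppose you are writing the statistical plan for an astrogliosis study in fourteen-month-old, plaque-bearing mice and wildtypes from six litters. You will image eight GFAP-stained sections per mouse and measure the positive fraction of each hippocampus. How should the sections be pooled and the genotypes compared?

That fraction already blends unlike parts, which can weaken an effect before any test is run.

| Case | Responding part | Remainder |
|---|---|---|
| Worms | Early deaths | Later deaths |
| Complexes | Akt-bound pool | Unbound pool |
| Hippocampus | Astrocytes at plaques | Astrocytes elsewhere |

Unlike unbound complexes, the remaining astrocytes may change too, losing GFAP. Overall coverage can therefore be lower than wildtype, falsely suggesting no astrogliosis. Evidence across laboratories is mixed, so plan to check.

Obtain total coverage from one thresholded mask, and clustered coverage by size-filtering it, piloting a 1400 µm² minimum. For each measure, animal and subregion, calculate 100 × summed stained area / summed region area. Compare genotypes on both, accounting for litter and multiple comparisons, and report both even when their directions conflict.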